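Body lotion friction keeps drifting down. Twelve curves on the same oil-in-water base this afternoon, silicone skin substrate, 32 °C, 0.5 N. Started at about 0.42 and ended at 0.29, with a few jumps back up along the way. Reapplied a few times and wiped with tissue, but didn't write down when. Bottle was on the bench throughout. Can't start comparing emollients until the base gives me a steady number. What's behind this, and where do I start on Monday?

My best bet is that oil and emulsifier are building up on the silicone. Tissue leaves a film behind, and each application also loses water at 32 °C, becoming oilier as you rub. The jumps are probably your reapplications, though without timings you can't be sure. Less likely are the silicone wearing or absorbing oil, and the lotion changing if the bottle was open.

On Monday, put a weighed dose, about 2 mg/cm², on new silicone and run five curves without touching it, noting the times. Then wash both surfaces with mild detergent, rinse, wipe briefly with isopropanol, let them dry and rewarm, and reapply.

If friction falls and washing restores it, the cause is drying or residue, so clean and redose before every curve. If only new silicone restores it, use a fresh piece each time, which is also safer when comparing emollients because some swell silicone. If even new silicone starts well below 0.42, try an unopened bottle and check the probe and force zero.

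For the comparison, keep the bottle capped and read friction at fixed times, say one and ten minutes after spreading, since a drying lotion may never give one steady number. Once five separate applications agree within about 5 to 10%, start on the emollients, running the base at both ends of each session.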